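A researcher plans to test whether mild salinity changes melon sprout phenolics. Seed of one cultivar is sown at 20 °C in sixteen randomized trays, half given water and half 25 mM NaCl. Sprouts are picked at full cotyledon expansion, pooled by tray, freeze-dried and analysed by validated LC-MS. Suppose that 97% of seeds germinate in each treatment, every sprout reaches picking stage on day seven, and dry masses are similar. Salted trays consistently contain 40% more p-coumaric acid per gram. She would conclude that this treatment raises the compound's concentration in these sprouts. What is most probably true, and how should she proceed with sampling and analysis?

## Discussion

My first concern would be that salt delays development, so that sprouts picked at the same stage differ in age. Here every sprout reaches that stage on day seven, so age and stage are both matched. Selection of hardier seedlings is also unlikely with 97% germination in each group. And similar dry masses, with results expressed on freeze-dried material, leave little room for the same amount of compound simply being concentrated in less tissue.

Next I wonder what the sprouts do to their trays. They take up water, which can concentrate the salt, and their roots release compounds that may affect their neighbours. With equal germination and similar growth, though, crowding should be comparable, and any change in exudation caused by salt is part of the treatment's effect. Sprouts sharing a tray are not independent, but pooling by tray already handles that, and randomization guards against gradients in light or temperature.

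Could the difference arise during measurement? Salt in an extract can alter ionization, but it elutes well ahead of p-coumaric acid on a typical reversed-phase column, and a validated method should cover such matrix effects. Enzymes in picked tissue can release or oxidize phenolics, but with identical handling I see no particular reason for that to create a consistent 40% gap. The result applies to whichever form her extraction measures, and she is claiming only a higher concentration, which does not require showing increased synthesis.

Most probably, then, 25 mM NaCl really does raise p-coumaric acid concentration by about 40% in this cultivar under these conditions, and I am fairly sure of that reading. She should sample and analyse as planned, comparing the eight tray values per treatment and reporting the difference with its confidence interval.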